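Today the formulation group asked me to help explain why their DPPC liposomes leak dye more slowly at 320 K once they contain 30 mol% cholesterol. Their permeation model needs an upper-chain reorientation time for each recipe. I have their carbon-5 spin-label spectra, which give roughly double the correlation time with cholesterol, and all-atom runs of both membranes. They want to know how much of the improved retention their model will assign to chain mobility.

Doubling their input could build in a false explanation. Simulated fluid DPPC becomes much more ordered with cholesterol, yet its upper-chain time barely moves. Shortening the input through a fixed-diffusion cone model would also mislead, because slower diffusion offsets the confinement.

I need the unlabelled lipids' own numbers. I'll compute the P2 autocorrelation of the unit normal to each sn-2 carbon-5 H–C–H plane, fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², and supply wτ1 + (1 − w)τ2 alongside S. Since laboratories disagree, I'll check against NMR relaxation before we interpret leakage.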